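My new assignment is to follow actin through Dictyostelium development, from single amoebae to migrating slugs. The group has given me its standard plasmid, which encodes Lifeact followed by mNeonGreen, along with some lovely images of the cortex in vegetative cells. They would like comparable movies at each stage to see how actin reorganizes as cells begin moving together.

First I'll flip the fusion to read mNeonGreen, linker, Lifeact, stop. The current order leaves the fluorophore's C-terminus free, which is fine during growth but can cost most of the signal in slugs. Those lovely images therefore can't vouch for later stages. For any probe needing the tag last, or for a plain fill, I'd pick Achilles. Experience elsewhere is inconsistent, so I'll image both orders beside an Achilles control, with promoter and settings matched, and see how much of its vegetative brightness each keeps in whole slugs.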